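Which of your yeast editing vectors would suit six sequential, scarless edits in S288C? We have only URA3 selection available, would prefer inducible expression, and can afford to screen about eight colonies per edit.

I don't have a vector range of my own, but I'd choose a single URA3 CEN/ARS plasmid carrying both GAL1-driven Cas9 and the guide cassette. You can remove it on 5-FOA after each edit and reuse the marker for all six. Addgene is a good place to look.

Check your strain first. True S288C is URA3-positive, so you need a ura3 derivative such as BY4741. The lineage also has a gal2 defect, so expect slow growth on galactose.

Clone all six guides at the outset, then run each round like this:

- Design a donor with 40 to 60 bp arms and a cut within about 10 bp of the edit. For a strictly scarless result, the edit itself must disrupt the PAM or guide seed.
- Transform about 200 to 500 ng of plasmid with 1 to 2 µg of donor, including a no-donor control.
- Recover briefly, then plate on 2% galactose without uracil for three to five days at 30°C. Prompt induction matters because linear donor is soon lost.
- Screen eight colonies with primers outside the arms, and sequence the candidates. Even at 30% efficiency, that gives you a 94% chance of at least one correct clone. If the guide has its own GAL1 promoter too, pick small, well-separated colonies on day four or five, because the two promoters can recombine and give large colonies that are often unedited.
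- Grow overnight in YPD, streak on 1 g/L 5-FOA, confirm uracil auxotrophy and freeze two clones.

Allow about two weeks per round. If all eight colonies fail, try a second guide before screening more.

If induction is negotiable, the constitutive URA3 Cas9 plasmid pML104 is a well-established alternative that avoids galactose and is usually quicker. For an edit that leaves the guide site intact, insert a temporary target and replace it in a second round, or use URA3 pop-in/pop-out.

Check growth on glycerol between rounds so you don't carry a petite forward, and resequence all six loci in the final strain.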